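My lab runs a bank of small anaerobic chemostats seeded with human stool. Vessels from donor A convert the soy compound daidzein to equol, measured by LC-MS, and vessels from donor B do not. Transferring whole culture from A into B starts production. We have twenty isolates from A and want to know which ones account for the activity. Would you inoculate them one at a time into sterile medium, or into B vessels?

I would begin with A vessels in which an antibiotic has switched production off. An isolate may need another organism to supply hydrogen or an intermediate. Whole culture carries such helpers with it, whereas sterile medium has none and B may lack the right ones. Either of your options could therefore miss a real contributor.

Split A into replicate vessels and try several drugs. Choose one that stops equol formation and, by sequencing, depletes candidates while leaving other members. Wash it out and confirm that production stays off for the length of a run.

Now add one isolate to each set of treated vessels. Run untreated A and antibiotic-only A in parallel, both with blank inocula. From the equol concentrations, calculate (isolate − antibiotic-only) / (untreated − antibiotic-only). Values near one mean full recovery. Only then test whether hits also work alone or in B.

This logic is borrowed from sparse animal evidence, so verify it by adding the pooled isolates to treated vessels. If the pool fails, the drug may have removed helpers, or your collection may lack the producer.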